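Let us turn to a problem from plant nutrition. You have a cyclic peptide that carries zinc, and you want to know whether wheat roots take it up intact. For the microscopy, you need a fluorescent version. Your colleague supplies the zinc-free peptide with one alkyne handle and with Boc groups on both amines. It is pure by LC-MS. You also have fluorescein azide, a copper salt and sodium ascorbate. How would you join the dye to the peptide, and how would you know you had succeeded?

The most useful word in that description is zinc. When a peptide is known to bind any transition metal, give your click reaction a copper ligand from the beginning.

You might object that the amines are covered. But Boc leaves the amides and any hydroxyls in place, and together they may hold copper well enough to stop catalysis. Since peptide greatly outnumbers catalyst, you can end up with nothing but starting material.

So work under argon, with the protected peptide at about 8 mM in DMF and two equivalents of dye azide. Combine copper(I) iodide with 2,2′-bipyridine separately, then add that mixture and sodium ascorbate. Try 0.2, 0.2 and 0.4 equivalents respectively, and treat those numbers as an educated guess. After two hours at room temperature, take an LC-MS sample. If progress is sluggish, heat to 60°C.

What should you see? No atoms are lost, so add the two reactant masses and search for the singly and doubly charged ions. The alkyne should dwindle, and the new peptide peak should absorb like the dye. Only then do you purify, using C18 and 10–90% aqueous acetonitrile with 0.1% TFA. Provided your peptide tolerates acid, deprotect for two hours at room temperature in one part concentrated hydrochloric acid to three parts isopropanol, and purify again.

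Suppose the reaction stops early. Test your azide on a simple alkyne, with and without peptide. If neither works, suspect oxygen or the reagents. If the peptide spoils an otherwise good reaction, suspect trapping, and screen more copper-ligand complex, THPTA or TBTA on a small scale.

I should add that this advice rests on little evidence, and experience varies among laboratories. Trapping is an inference, since bipyridine could also protect copper(I) or make it a faster catalyst. Run a miniature reaction without it alongside yours to learn whether your peptide needs it.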